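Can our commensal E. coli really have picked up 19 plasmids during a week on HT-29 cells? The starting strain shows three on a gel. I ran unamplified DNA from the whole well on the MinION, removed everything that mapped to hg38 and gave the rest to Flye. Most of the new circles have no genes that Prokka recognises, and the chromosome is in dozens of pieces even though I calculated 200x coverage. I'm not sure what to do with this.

Almost certainly not. The circles are most likely human satellite DNA from the HT-29 cells. These repeats are poorly represented in hg38, so their reads can survive filtering, and Flye collapses them into circles. If your 200x came from total or unmapped yield, it counted human DNA too, and low bacterial coverage or leftover human reads could explain the broken chromosome.

1. Map the unfiltered reads to your strain or a close relative to get the real depth. You want at least 30x to 40x. If depth drops after filtering, your filter is discarding bacterial reads.
2. Check the circles with self dot plots and BLAST. Tandem repeats, such as the 171 bp alpha satellite unit, with human hits settle it. BLAST the linear contigs too, in case the cells carry Mycoplasma.
3. Rebasecall the raw signal with a 6-methyladenine model, keeping the MM and ML tags. Unamplified E. coli DNA carries Dam methylation at GATC and human DNA doesn't, so this identifies reads even from unknown plasmids.
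4. Map against T2T-CHM13 and E. coli together, including your plasmids if sequenced. From the bacterial and unmapped reads, select those with at least three confidently called GATC sites, half or more methylated. Adjust this starting cutoff so almost no human reads pass.
5. Reassemble with Flye in meta mode, with and without methylation selection, since T2T alone may suffice. Selection can lose small plasmids and Flye can miss or duplicate them, so compare sizes with your gel.
6. If depth is too low, streak the co-culture or its frozen stock on MacConkey agar and sequence a few colonies grown in broth, alongside the starting strain.

For a quick bench check, run plasmid preps from recovered colonies beside the original. I would expect the same three plasmids.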